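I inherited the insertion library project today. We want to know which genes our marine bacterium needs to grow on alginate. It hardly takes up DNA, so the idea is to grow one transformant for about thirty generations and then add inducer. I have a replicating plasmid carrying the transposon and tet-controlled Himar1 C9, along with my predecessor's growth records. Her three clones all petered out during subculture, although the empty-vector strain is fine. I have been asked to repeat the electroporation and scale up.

Repeating it unchanged would probably cost me another month. The enzyme and its transposon share a cell throughout expansion, and promoters leak. Early excision can destroy the donor, while early insertion can hit an essential gene. If I lose a fraction p each generation, my relative yield after g generations is (1 − p)^g. Supposing p were 0.2, thirty generations would leave about a thousandth of the normal yield. I haven't measured that mechanism, but the fading clones are reason enough to change the construct.

What I need is the most active enzyme this host will carry for thirty generations. I'll revert C9's position 131 to glutamine, leaving E137K. In E. coli, that means roughly twenty times wild-type activity instead of fifty. I can cover the difference by inducing a larger culture. I'll also put a theophylline riboswitch behind the tet promoter to restrain translation as well as transcription.

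This arrangement survives passage and makes insertions in Chlamydia, but I can't assume it transfers to my organism. I'll subculture it under selection for at least the full thirty generations, alongside empty vector and plasmids carrying only the transposon or only the transposase. If those thrive while mine dwindles, I'll cut translation further or drop to Q131R alone or wild type.

Next I'll compare no inducer, each inducer alone, and both. The riboswitch might simply dampen translation without responding to theophylline.

Then I can expand, set aside an uninduced portion, induce the rest and sequence both. Retained plasmid may supply most of the reads, so my measure will be distinct transposon-chromosome junctions. If one site keeps appearing, I'll look at independent transformants to see whether it is a hotspot or an early clone.

Finally, I'll combine independent inductions until neither more cultures nor deeper sequencing adds many sites. The alginate screen can start then.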